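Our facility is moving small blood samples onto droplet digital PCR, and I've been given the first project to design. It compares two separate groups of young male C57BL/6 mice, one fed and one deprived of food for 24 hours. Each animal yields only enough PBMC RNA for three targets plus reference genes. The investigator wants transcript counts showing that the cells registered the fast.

The usual first pick would be the PPARα trio that works in human PBMCs. Counting droplets won't rescue it here, because fasted mouse PBMCs show less Plin2 and no clear gain in Cpt1a or Slc25a20. My three slots go to Srebf1, Insig1 and Scd1, which track SREBP-1 repression as insulin falls. I'll normalise copies to the references and divide the fasted mean by the fed mean, expecting ratios under one. Labs disagree on how well this holds, so I'll first verify it in a few fully fed and ketone-confirmed fasted animals.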